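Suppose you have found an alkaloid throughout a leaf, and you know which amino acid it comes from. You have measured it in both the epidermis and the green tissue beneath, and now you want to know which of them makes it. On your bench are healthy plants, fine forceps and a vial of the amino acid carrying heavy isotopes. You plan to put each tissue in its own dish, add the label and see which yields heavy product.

A quick result from those dishes could rule out the very tissue that does the work. In lupin, isolated epidermis loses nearly all its alkaloids within hours. The cause might be export, metabolism or cell death, so analyzing the medium may not save you. Never trust an isolated tissue until you have compared its unlabeled product before and after incubation.

Instead, keep the leaf whole while it takes up label, and dissect afterward. For lupin, cut leaves from high-alkaloid plants four to six weeks old. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole under normal growth conditions, giving controls ordinary lysine. Take at least three leaves each at 0, 6, 10, 18 and 24 hours. You need those early points because the product spreads.

As you harvest, peel the lower epidermis and freeze both parts separately in liquid nitrogen. The remainder still carries upper epidermis. For mesophyll with some veins, attach a piece to a slide, upper side down, freeze it on dry ice and scrape.

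Now measure labeled precursor and both forms of product by LC-MS, normalized to tissue mass and an internal standard. Plot labeled product, and also its percentage of total product. A source tends to lead on both plots, though a large existing pool lowers the percentage. Then ask whether the leader merely received more precursor. If it leads while holding less, delivery is an unlikely explanation.

Finally, a fast importer can resemble a producer, so get independent evidence. Measure biosynthetic transcripts in fresh tissue, or image the labeled product by mass spectrometry at 6 and 10 hours.

These conditions rest on little replication in one cultivar, so pilot them on your plant. Downstream products may need longer feeding, and leaves that will not peel call for imaging or laser microdissection.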